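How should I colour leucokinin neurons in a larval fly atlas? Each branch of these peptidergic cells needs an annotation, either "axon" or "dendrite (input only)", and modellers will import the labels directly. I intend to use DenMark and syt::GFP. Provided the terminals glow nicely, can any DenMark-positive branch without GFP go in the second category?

That risks erasing outputs. Larval CCAP midline arbors fit your description, bright terminals elsewhere included, yet make clear-vesicle output synapses. Leucokinin cells might too. Whether syt::GFP prefers peptide vesicles or is just dim, the check is identical. Cross your driver separately to nsyb::GFP and syt::GFP, stain both alike for GFP and leucokinin, and compare each doubtful branch with a peptide-rich one. Peptide-free stretches showing only nsyb::GFP are candidates to confirm by electron microscopy. Since nsyb::GFP also misses outputs, annotate branches lacking both reporters as "dendritic, output undetected".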